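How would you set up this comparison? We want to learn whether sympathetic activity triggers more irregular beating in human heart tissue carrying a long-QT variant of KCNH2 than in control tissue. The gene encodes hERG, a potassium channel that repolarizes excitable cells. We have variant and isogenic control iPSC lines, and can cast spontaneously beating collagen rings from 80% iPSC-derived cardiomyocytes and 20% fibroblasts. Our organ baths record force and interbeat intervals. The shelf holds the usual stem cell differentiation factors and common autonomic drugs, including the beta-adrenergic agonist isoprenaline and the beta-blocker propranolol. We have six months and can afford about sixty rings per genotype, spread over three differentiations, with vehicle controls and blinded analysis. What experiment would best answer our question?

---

The quick experiment is isoprenaline on both sets of rings, so I would first ask whether it reproduces what you mean by sympathetic activity. It gives both muscles the same adrenergic stimulus. In a carrier, however, the nerves delivering that stimulus also carry the variant. I know hERG-family channels operate in neurons as well as heart muscle, and weaker repolarization could increase firing and noradrenaline release. That is only a possibility for your variant, but isoprenaline would miss it entirely and could give a falsely reassuring answer.

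Can you afford to include nerves? Sympathetic neurons can be made from iPSCs with standard factors in roughly six to eight weeks, so three overlapping differentiations are tight but feasible. Pairing each ring only with its own genotype would change nerve and muscle together, so the genotypes need crossing. Genetic background is already covered by the isogenic control, and batch variation by your repeated differentiations.

For each muscle genotype, twenty rings per differentiation would allow seven with variant neurons, seven with equal numbers of control neurons and six without neurons. After about a month of coculture, record baseline, vehicle and nicotine, which activates sympathetic neurons. The neuron-free rings reveal any direct nicotine effect. After washout, isoprenaline measures the muscle's own sensitivity.

Failed innervation could masquerade as a negative result, so establish in the first batch that nicotine accelerates only innervated rings and that propranolol blocks this. Acceleration itself also changes interval variability, so score premature beats and pauses relative to each ring's current cycle length. Analyse the change from vehicle blind, with rings as units and differentiation as a block.

More irregularity in variant muscle with either neuron type would indicate a vulnerable myocardium. An excess that follows variant neurons would implicate the nerves, although these numbers will resolve only a large interaction between the two.

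I am unsure which contribution will dominate, but fairly confident about the design. Build the crossed neuron and muscle cocultures, with fully variant versus fully control tissue under nerve stimulation as your primary comparison.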